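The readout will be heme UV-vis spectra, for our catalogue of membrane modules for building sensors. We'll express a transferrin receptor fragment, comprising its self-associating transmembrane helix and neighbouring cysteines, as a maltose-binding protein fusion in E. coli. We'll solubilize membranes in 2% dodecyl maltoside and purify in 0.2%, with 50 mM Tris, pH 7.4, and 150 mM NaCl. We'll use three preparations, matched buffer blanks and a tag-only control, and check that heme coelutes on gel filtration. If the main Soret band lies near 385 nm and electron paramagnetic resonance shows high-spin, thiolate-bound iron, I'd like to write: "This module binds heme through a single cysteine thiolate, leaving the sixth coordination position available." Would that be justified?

Free heme in detergent can absorb near 385 nm and travel with micelles, so the Soret band and coelution alone would be weak evidence. Thiolate ligation by EPR, with a negative tag-only control, answers that concern, especially as mature maltose-binding protein has no cysteines. Two thiolates, or a thiolate and a histidine, should give low-spin ferric heme with a different spectrum. The proposed results would thus support predominantly five-coordinate, single-thiolate heme in the purified sample.

The catalogue sentence, however, describes a module for use in membranes. For a soluble heme protein, that step from cuvette to function is fairly safe because one folded chain usually supplies the whole pocket and retains it during purification. Here the helix self-associates, so the complete site may include a cysteine from a second chain. A bilayer concentrates and aligns helices, whereas detergent can separate them. Extraction uses 2% dodecyl maltoside, and even 0.2% is roughly twenty times its critical micelle concentration.

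A dimer holding heme between two thiolates in the membrane could therefore become a monomer holding it through one, giving exactly the anticipated spectra. Three preparations would reproduce that change, and coelution would not establish subunit number, given the large tag and bound micelle. This is only a risk, but it bears directly on the vacant site that a sensor builder would rely on.

The sentence would not be justified as written. I would report: "In dodecyl maltoside, the fusion binds high-spin ferric heme with spectra consistent with a single cysteine thiolate ligand." Before listing the sixth position as available, reconstitute the module into liposomes with many copies per vesicle and repeat the UV-vis and EPR measurements. Conversion to low-spin heme with a split Soret band would point to a second thiolate, while an unchanged signature would support a vacant position in the membrane.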